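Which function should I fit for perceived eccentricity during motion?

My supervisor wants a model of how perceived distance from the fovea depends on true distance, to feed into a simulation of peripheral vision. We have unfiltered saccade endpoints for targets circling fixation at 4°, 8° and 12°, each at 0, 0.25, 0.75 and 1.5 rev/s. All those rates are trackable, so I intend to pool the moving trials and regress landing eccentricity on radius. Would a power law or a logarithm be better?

Either fit would pass an eye-movement error into your simulation as compressed visual space. Saccades undershoot revolving targets even when tracking is easy, apparently for reasons involving saccade programming. At a fixed rate, outer targets travel faster and are undershot more, by over 40% in your most extreme condition. That alone will bend your function.

Select conditions before fitting. Compute linear speed as 2π × radius × rate, and choose a minimum gain g, meaning amplitude over radius. Keep conditions slower than −100 ln[(g − 0.39)/0.56] degrees per second, which is about 20 for a gain of 0.85. That leaves the stationary trials, 0.25 rev/s at every radius, and 0.75 rev/s at 4° only. Keep short saccades within those conditions.

Check the cutoff by plotting each observer's gain against linear speed, since that scaling is still uncertain. Conveniently, 4° at 0.75 rev/s and 12° at 0.25 both give 19°/s, so their gains should agree.

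Even the retained conditions contain some speed-dependent undershoot. To establish a modest perceptual compression, collect position judgements while observers maintain fixation.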